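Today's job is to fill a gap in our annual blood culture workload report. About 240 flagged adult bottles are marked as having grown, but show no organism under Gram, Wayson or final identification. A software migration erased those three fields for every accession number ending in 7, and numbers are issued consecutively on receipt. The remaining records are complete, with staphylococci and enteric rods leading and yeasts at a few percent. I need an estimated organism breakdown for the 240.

Before borrowing the overall mix, I should ask how these bottles came to have empty stain fields. If someone had examined both smears and seen nothing, the set would have been selected for organisms that escape microscopy. Yeasts could then far exceed their usual share, and I would need miss rates for each group at each stain.

Here, the last digit of the accession number decided which fields were emptied. That digit was assigned before anything grew and has no connection with how visible an organism is. These bottles are effectively a one-in-ten sample of our positives, and nearly all probably had an obvious Gram result at the time.

The ordinary proportions therefore apply. I will calculate each group's fraction of the complete positive records and multiply it by 240. Staphylococci and enteric rods will lead, and yeasts will stay at a few percent. In the report I will label the counts as estimates, explain the data loss, and note that the smallest groups are the least precise in relative terms.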